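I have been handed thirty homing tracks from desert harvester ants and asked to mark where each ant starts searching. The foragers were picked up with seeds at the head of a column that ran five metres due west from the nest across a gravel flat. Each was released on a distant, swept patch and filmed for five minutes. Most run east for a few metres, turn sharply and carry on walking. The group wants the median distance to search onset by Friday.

My default is to put search onset at the first sharp turn. Before I do, could that turn mean anything else here? It could if the outbound route had a bend. A displaced ant can then turn onto the bearing of the next leg, well short of the corner's position and without pheromone or familiar views. Cutting the track there would start the search a segment too early, so I would have to test the later headings first.

This column ran due west from nest to capture point, though. There is one inbound bearing, east, and no second leg to switch to. The ordinary criterion is reasonable, and I will use it.

For each track, I will find the first change of direction greater than 60° that is held for at least 20 cm, then measure from the release point to that turn. Any ant that leaves the frame before turning gets flagged, since her distance is only a lower bound. On Friday I will send the median, its confidence interval and the turn definition.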